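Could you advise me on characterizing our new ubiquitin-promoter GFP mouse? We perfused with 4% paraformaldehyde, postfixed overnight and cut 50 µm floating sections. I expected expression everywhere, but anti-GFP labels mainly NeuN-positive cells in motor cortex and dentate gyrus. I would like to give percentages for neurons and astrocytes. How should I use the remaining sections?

Heat one series before blocking and compare it with an adjacent, unheated series before you score astrocytes as negative. Routine staining can miss expressing astrocytes even when neurons look excellent, probably because fixation obscures epitopes.

1. Put nontransgenic sections in both series. Wash, then hold one series at 80°C for 15 minutes in 0.1 M Tris (pH 8.0) with 50 mM glycine. Cool and rinse in 0.1 M phosphate buffer.
2. Block both in phosphate buffer containing 10% horse serum and 0.4% Triton X-100 for 12 hours at 4°C.
3. Add rabbit anti-GFP and a marker antibody from another host, starting at 1:1,000, for another 12 hours at 4°C. Use NeuN or GFAP, adding SOX9 for cortex.
4. Wash, apply secondaries at 1:1,000 overnight at 4°C, wash and mount.
5. Image identically, threshold on matching nontransgenic tissue, and calculate the percentage of marker-positive cells containing GFP.

Keep the heating if percentages rise without false positives or damage to morphology and markers. It rests on limited evidence and may add nothing with your antibody. Save unheated tissue for native fluorescence.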